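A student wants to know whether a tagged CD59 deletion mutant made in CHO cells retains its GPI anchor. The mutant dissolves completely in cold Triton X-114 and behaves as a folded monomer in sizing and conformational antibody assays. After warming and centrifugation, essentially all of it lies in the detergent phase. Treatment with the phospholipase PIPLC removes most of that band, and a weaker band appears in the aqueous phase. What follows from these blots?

The mutant is a fully solubilized, folded monomer, which settles how to read the data. Partitioning depends on exposed hydrophobic groups. Aggregates can apparently conceal an anchor, leaving anchored protein aqueous until guanidine unfolds it. This monomer has no aggregate to conceal its lipid, so native separation suffices.

An exposed anchor should carry it into detergent, and cleavage should release it, whereas a transmembrane protein would stay. Both predictions hold, so the mutant is GPI-anchored. The weaker aqueous signal is consistent with delipidated protein binding blotting membranes poorly.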